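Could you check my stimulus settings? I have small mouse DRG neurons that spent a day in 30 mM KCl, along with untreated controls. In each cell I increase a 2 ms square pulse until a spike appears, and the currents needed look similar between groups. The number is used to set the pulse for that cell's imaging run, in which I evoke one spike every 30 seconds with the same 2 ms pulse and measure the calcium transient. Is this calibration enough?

Thresholds like yours arise when a brief pulse charges the membrane quickly enough to open sodium channels before many have inactivated. Even a neuron with reduced sodium current can often manage that single spike. This becomes a problem when similar thresholds are taken to mean similar overall excitability, because the cell may still fail during slow depolarization or sustained firing. That question would call for current ramps and long steps up to four times rheobase.

Your number, however, only sets an identical pulse that evokes isolated spikes 30 seconds apart. The calibration tests exactly what the cell will be asked to do, so go ahead as usual.

1. Use the same holding potential for calibration and imaging.
2. Find the 2 ms threshold as you do now.
3. Set the working pulse comfortably above it, with the same proportional margin in both groups.
4. Record voltage while imaging, and confirm that each pulse produces exactly one spike.
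5. Recheck the threshold at the end for drift.

Save the spike waveforms too, since their width affects calcium entry.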